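A reagent supplied for one transformation may perform a second on any susceptible group within reach. For example, hydrochloric acid is used to remove protecting groups, but on a very electron-rich aromatic ring it can also remove bromine or replace it with chlorine, probably by reversing the bromination. The chemist gets less of the intended compound, mixed with close relatives that the procedure itself made.

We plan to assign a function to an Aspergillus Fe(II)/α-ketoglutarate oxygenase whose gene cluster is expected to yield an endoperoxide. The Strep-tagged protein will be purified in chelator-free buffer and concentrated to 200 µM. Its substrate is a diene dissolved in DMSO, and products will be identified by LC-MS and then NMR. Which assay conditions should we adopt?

Our counterpart of the acid would be the standard iron supplement, and the peroxide is our easily disturbed group. Iron outside the enzyme, kept reduced by ascorbate, probably splits the O–O bond and lets the molecule rearrange. The isomer has the predicted mass and can be isolated for NMR, so we could assign the wrong function with convincing spectra.

The chemist can switch to hydrogen bromide, but our enzyme needs iron, so we must limit the amount instead. This advice rests on one enzyme, so keep the comparison below.

1. Start without added iron, letting the copurified metal support catalysis.
2. Combine 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5.
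3. Prepare a companion tube with 100 µM FeSO₄.
4. Incubate at 30 °C for 2.5 hours, and quench without acid.
5. Compare retention times. Suspect any peak that displaces another of equal mass when iron is added, and scale up the condition that preserves the original.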